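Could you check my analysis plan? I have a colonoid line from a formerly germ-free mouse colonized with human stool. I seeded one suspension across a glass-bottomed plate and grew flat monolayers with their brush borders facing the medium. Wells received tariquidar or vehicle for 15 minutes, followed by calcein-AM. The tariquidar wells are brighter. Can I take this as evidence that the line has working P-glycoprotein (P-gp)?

Yes, the ordinary reading applies. Calcein becomes misleading when the groups differ in how quickly their esterases turn it fluorescent. Colonization can strongly induce carboxylesterases together with P-gp, so cultures from colonized mice might outshine germ-free ones despite having more pump. Closed, apical-in colonoids also export into their own lumen. In that comparison, brightness would not even tell you which group pumps more.

Your wells, however, all came from one suspension. Whatever colonization did to the esterases is shared across the plate, and 15 minutes is too short for appreciable induction. Your cells also pump straight into the medium.

Go ahead as follows.

1. Keep dye concentration, solvent, loading time, and exposure identical, and avoid saturated pixels.
2. Subtract the background of wells without dye, and measure mean fluorescence over the area covered by cells.
3. Divide the tariquidar signal by the vehicle signal.
4. Repeat on independent platings, and report the ratio with its uncertainty.

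A ratio reliably above one is evidence of functional P-gp in this line.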